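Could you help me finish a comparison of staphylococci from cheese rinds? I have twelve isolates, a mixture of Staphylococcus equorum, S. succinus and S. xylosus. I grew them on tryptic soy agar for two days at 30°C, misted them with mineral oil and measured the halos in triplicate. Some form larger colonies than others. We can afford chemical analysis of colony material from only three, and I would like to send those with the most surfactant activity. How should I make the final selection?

What stands out is that you have three species, which may make chemically different surfactants. Halos reward molecules that travel, whereas you will be submitting whatever remains in the colony. A narrow halo could conceal your best sample. Evidence on how often this happens is thin, so test extracts from all twelve.

Regrow three independent cultures of each as 5 µL spots on paired plates under your usual conditions. Use one plate for halos. From its unsprayed partner, transfer each colony to 500 µL of sterile water and vortex for 10 seconds. Since your colonies vary in size, it is reasonable to equalize optical densities. Put 20 µL on flat Parafilm, photograph at one minute, and measure the drop's width, including water and 1% SDS controls. Express each result as (sample − water) / (SDS − water).

Send the three highest scorers, after retesting any whose halos disagree. Keep the halo widths as a separate record of surface reach. Tell your analyst that the selection used water extracts, which may recover very hydrophobic peptides incompletely.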